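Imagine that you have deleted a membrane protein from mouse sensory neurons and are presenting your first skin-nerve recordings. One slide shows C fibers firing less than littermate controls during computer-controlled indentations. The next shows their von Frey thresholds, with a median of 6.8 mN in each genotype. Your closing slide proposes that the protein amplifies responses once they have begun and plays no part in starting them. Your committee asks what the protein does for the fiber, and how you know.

An experienced physiologist will spot that those medians agree to the decimal place, and that 6.8 is the force of a filament. If the one below it delivers 4 mN, then a fiber with a threshold of 4.3 and another with a threshold of 6.6 both enter your notebook as 6.8. Add the wobble of your hand, and you have a test that favors finding nothing. You measured firing with a much finer tool.

So let the force rise smoothly, and see where the first spike occurs. That is the change that matters most.

First, set a feedback-controlled probe on the most sensitive part of the receptive field. Next, try a ramp from 0 to 100 mN over 10 seconds. Tune the range in pilots, and slow down if fibers fire straight away. After that, every genotype gets the same tip and speed. Threshold is the measured force at the first evoked spike, approximately the ramp rate times the latency once you subtract conduction delay. If no spike comes, record that threshold exceeds your maximum.

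Now measure firing separately, with 10-second holds from 2 to 150 mN. For each fiber class, show the threshold difference and its confidence interval. You may say "preserved" only when that interval excludes a change that matters.

Then check yourself. Do fewer mutant fibers answer the weakest holds? They should if threshold rose. Subtract each fiber's threshold from the applied force and redraw the firing curves. Convergence points to a threshold shift, while a remaining slope difference supports your amplifier.

Finally, remember the limits. Rapidly adapting fibers depend on velocity, so slow ramps may not suit them. Our evidence that ramps outperform filaments is also indirect. Try both on your fibers, but never merge the values, since contact area and loading rate differ.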